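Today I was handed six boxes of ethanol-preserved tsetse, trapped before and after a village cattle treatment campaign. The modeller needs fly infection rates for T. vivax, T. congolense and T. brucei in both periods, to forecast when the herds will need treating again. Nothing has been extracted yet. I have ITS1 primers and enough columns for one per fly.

Treating cattle changes what flies swallow, so whole-fly positivity could fall without fly infection changing. Ingested DNA reportedly lasts up to eight days in abdomens and just one in heads. I will therefore cut off each head with its proboscis and extract only that.

Would I lose T. brucei? Heads show it far more often than its life cycle would lead me to expect, alongside both other species and Sodalis. I will label the rates as proxies that omit midgut-only infections. Since the clearance evidence is thin, I will save the bodies for paired checks.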